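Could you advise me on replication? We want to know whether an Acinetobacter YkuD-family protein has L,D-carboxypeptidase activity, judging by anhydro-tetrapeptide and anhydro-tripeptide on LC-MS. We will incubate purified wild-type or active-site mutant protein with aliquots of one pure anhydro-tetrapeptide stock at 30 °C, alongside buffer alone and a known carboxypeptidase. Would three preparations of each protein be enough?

Your replicates will support an inference from two fragment peaks to a reaction, which is risky when the starting material can differ between samples. Products carry over the makeup of their source. In cells, losing a periplasmic transpeptidase removes tripeptide stems from the wall, and the released fragments then mimic loss of a cytoplasmic carboxypeptidase, however often you repeat the experiment.

That confusion needs a wall feeding the pool, and your tubes contain none. Each starts with the same pure compound, so any new tripeptide was made from it during the incubation.

Three independent preparations are a reasonable start. Sample each at zero and several later times, with both controls in every run. Compare initial rates per amount of protein, and read tripeptide formation that depends on the intact active site as carboxypeptidase activity.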